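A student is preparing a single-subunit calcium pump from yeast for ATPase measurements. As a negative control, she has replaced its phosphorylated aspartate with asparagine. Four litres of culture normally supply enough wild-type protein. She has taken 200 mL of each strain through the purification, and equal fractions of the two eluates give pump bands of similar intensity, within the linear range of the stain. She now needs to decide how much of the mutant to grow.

She should grow the usual four litres.

This substitution does sometimes call for a different plan. In the yeast flippase Drs2p–Cdc50p, D560N sharply lowers expression of both subunits, so a standard culture yields very little complex. Contaminants that travel with the complex are lost too, which makes missing activity ambiguous. The better control there is the dephosphorylation mutant E342Q, which purifies at wild-type levels.

Other pumps need not behave this way, and the student's gel already answers the question for hers. Its lanes represent equal culture volumes, so the matching bands mean matching yields. Had she loaded equal masses of pump, they would have said nothing about yield.

The required volume is the wild-type volume divided by r, where r is the mutant's yield per litre divided by the wild type's. Here r is about 1, so neither extra culture nor another mutant is needed. She should purify both proteins identically, assay each with and without free calcium, and take the difference as pump activity. The mutant should show a similar background and no calcium stimulation.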